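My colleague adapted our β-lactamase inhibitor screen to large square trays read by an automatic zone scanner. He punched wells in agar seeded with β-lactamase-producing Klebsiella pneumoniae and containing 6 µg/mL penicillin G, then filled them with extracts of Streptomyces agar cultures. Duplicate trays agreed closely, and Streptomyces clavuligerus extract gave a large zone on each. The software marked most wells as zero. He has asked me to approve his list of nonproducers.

Retest the blank extracts at 60 µg/mL penicillin G, beside matched trays at 0 and 6 µg/mL, before approving the list. With little penicillin present, partly inhibited β-lactamase probably still protects the cells. With more, the same inhibition can stop growth. A scanner cannot measure a zone that never forms, and neither good duplicates nor a strong control shows that weak activity would register.

The rerun should go as follows.

1. Grow the isolates on soy agar and harvest around days 7–8, adding earlier and later harvests where practical. Extract with methanol, as ethyl acetate may miss polar compounds.
2. Pour trays of equal depth with 0, 10 or 100 µL of 60 mg/mL penicillin G per 100 mL of seeded agar. Load equal volumes of each extract on all three.
3. Include solvent and an extract of sterile medium, neither of which should give a zone. Add a weak producer if one is available.
4. Inspect the lawn at 60 µg/mL. If it is not confluent, titrate the penicillin and adopt the highest level that supports uniform growth.
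5. Compare each extract across trays. Penicillin-dependent zones at both doses mark a candidate, and a zone at 60 alone suggests a weaker or less abundant inhibitor. A zone without penicillin reveals an antibiotic, which may hide an accompanying inhibitor.
6. Test whether candidates block nitrocefin hydrolysis by cell-free indicator extract, relative to a solvent control.
7. Look for clavulanic acid separately by HPLC of aqueous extracts derivatized with imidazole, because a zone does not identify the compound.
8. Replace "nonproducer" with "not detected" for whatever remains blank, and state the medium, culture age and doses.

The higher concentration has little validation across strains or indicators and may not be optimal for wells. He can check it on his own trays by running dilutions of the control extract at both doses and seeing where the zones disappear.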